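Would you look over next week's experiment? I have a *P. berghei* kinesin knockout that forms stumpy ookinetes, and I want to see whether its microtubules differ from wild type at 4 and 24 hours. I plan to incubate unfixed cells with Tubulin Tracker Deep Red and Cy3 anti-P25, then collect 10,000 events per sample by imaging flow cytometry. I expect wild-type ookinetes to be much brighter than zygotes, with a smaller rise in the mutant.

Before staining the 24-hour samples, treat them with 250 µg/mL lysophosphatidylcholine for 2 minutes and wash. Otherwise your prediction will probably reverse: the zygotes will show a focus, while even wild-type ookinetes keep the dye out and look empty.

Make the treatment, wash and stain in PBS plus 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Break up clumps beforehand with a 26-gauge needle. Your 4-hour cells need no pretreatment. Use the tracker at 1:2000 alongside your antibody for 45 minutes at room temperature, transfer to calcium- and magnesium-free Dulbecco's PBS, and filter at 40 µm. Draw P25 and shape gates wide enough to include stumpy cells.

This has not held uniformly across labs, so pilot it on wild type, omitting lysophosphatidylcholine from one tube.

Rescue will be partial. Record how many cells label in each line, then compare array organization among those. Drop the between-stage brightness ratio, which confounds polymer with permeability, and seek electron microscopy or fixed-cell confirmation before attributing a defect to the kinesin.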